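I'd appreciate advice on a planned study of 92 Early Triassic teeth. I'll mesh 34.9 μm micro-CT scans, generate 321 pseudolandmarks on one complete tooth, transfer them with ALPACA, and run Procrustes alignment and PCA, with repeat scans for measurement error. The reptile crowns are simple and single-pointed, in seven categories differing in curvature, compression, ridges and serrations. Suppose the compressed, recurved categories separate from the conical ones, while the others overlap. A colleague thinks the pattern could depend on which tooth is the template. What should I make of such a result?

Let's start with what the template does. ALPACA aligns it to each tooth, deforms it to fit, and projects its points onto that surface. A poor match can make points slide, and nearly round crowns have ambiguous rotation. Repeat scans won't reveal a consistent bias of this kind, so your colleague's concern is reasonable.

How large would that bias have to be? It would need to rival the difference between a flattened, recurved blade and a cone. We are fitting simple, single-pointed crowns, with no extra cusps to mismatch, and the points end up on each tooth's real surface. Provided we compare equivalent crown regions, another template might shift scores and borderline specimens, but it is unlikely to create or erase that contrast.

Now let's consider the overlap. For an illustrative crown with 20 square millimeters of surface, 321 points sit roughly 0.25 mm apart. Fine ridges and serrations can fall between them, and features around 0.1 mm span only three voxels. Even when captured, they add little variance compared with curvature and compression. We should therefore expect categories defined by ornament to overlap.

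We can read the separation as a real difference in gross crown shape, while the overlap leaves open whether the other categories differ in finer features or represent different taxa. We should score ridges and serrations separately. Rerunning with one conical and one recurved template, then comparing pairwise Procrustes distances, would answer your colleague cheaply, and I expect the main split to hold.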